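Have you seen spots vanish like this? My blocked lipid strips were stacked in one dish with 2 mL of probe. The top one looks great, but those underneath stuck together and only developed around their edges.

Yes, that's the classic pattern when strips stick together. Probe reached the top strip and the exposed edges of the others, but couldn't get between them. The blank centres don't tell you anything about binding.

For the next run:

1. Give each strip its own dish, lipid side up, from blocking through to the final wash.
2. Use enough liquid for it to move freely, usually about 5 mL in a small tray, keeping the probe concentration the same.
3. Rock gently and check after a few minutes that the strip is submerged and sliding around.

If probe is scarce, seal each strip in its own small bag with 1 to 2 mL, push out the bubbles and keep it moving.

If the lower strips have stayed wet, you can separate them under buffer, reblock for 30 minutes and repeat the probe and antibody steps individually. Treat those as a qualitative check, since the edges will have been probed twice and lipid may have transferred between strips. The top one is probably fine, but use fresh strips for comparisons or a figure.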